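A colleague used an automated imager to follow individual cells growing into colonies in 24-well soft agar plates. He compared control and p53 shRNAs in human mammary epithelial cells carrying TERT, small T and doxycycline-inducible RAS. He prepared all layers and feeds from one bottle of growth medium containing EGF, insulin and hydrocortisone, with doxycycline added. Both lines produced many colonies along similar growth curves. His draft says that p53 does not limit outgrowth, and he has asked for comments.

The conclusion is premature, because the medium may have let the controls bypass the restraint he wanted to measure. These cells can grow in agar with intact p53 when EGF, insulin and hydrocortisone are never interrupted. More frequent imaging cannot recover a difference that the culture conditions have erased.

He should add a delayed-supplement arm. Washed, previously uninduced cells go into wells whose base, cell layer and overlay contain doxycycline but none of the three supplements. On day 3, he should begin equal-volume feeds of complete medium plus doxycycline, repeating every two to three days for about three weeks. Both lines also need continuously supplemented and uninduced wells.

The evidence for three days is limited to one system with tamoxifen-activated RAS, and doxycycline may need different timing. He should use adherent cultures to check survival and verify that RAS comes on during deprivation.

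If control outgrowth falls while knockdown colonies remain plentiful, the draft should report p53 dependence after transient deprivation, acknowledging a possible contribution from stress tolerance.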